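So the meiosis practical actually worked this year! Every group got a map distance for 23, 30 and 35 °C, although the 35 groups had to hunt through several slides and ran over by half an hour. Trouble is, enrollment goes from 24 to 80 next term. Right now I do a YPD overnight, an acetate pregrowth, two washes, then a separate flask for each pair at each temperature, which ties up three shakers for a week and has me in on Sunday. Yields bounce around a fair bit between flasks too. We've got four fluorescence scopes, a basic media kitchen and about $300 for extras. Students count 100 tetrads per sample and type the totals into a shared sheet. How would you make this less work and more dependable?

I would sporulate one batch per temperature on acetate plates, weeks ahead, and hand out aliquots. That removes the variation between pairs' flasks and leaves time to repeat a failure. Plates may also fix your 35 °C shortage, since near its upper limit yeast can sporulate far better on agar than in liquid.

Pellet a 5 mL YPD overnight, resuspend in 450 µL water and spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Plate on Friday for all three temperatures and harvest ten days later on Monday, with no acetate pregrowth, sporulation shakers or Sunday visit. Scrape each quarter lawn into 1 mL water. Refrigerate the washed asci in water in the dark, and test a stored aliquot first to confirm that fluorescence and intact tetrads last as long as you need.

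Plates do not rescue every strain, so try one beside your usual flask at 35 °C before term and compare tetrad yields. Concentrate the 35 °C sample until each field has several tetrads. If they are still scarce, try 33 or 34 °C, since sporulation falls steeply near its upper limit.

The scopes are your next bottleneck, with ten pairs on each. Photograph fields beforehand, then give each pair ten minutes at a scope and have them score the rest on laptops in Fiji. The images also cover you in a bad year. If you prefer live counting, assign each pair one temperature and 50 tetrads, then pool the counts, which still gives about 650 per temperature.

Spend the money on slides, tubes, Petri dishes and agar, and have the sheet calculate distances from the raw tetrad classes so that scoring mistakes stand out.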